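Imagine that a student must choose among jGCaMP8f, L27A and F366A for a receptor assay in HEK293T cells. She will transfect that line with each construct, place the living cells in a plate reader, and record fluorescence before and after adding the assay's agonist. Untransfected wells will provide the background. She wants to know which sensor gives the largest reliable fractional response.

Question 1. When can a comparison of these sensors give a misleading picture of their usefulness?

Answer. It can do so when purified proteins meant for cells are screened without magnesium. At 2 mM, magnesium boosts jGCaMP8f's calcium-free fluorescence and takes away about three quarters of its range. L27A suffers comparably and F366A much less, so such a screen can make F366A's lead look slight.

Question 2. Does the student need to allow for this?

Answer. She does not. Her sensors sit inside intact cells of the very line she will use, already exposed to its magnesium. Whatever that does to them is included in her readings, and applying a factor from purified protein would distort a valid comparison.

Question 3. How should she make her choice?

Answer. She should subtract background and calculate ΔF/F₀, the rise from baseline to peak divided by baseline, for each well. After repeating this over independent transfections, she should select the sensor with the largest consistent response and a signal comfortably above background.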